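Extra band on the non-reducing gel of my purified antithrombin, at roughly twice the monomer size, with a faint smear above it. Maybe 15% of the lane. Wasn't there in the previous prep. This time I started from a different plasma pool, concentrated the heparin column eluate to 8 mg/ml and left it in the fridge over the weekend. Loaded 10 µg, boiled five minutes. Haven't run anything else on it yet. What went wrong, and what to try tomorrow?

My best bet is disulfide-linked dimer, with higher oligomers in the smear, encouraged by concentration and the weekend in the fridge. Ordinary serpin polymers fall apart when boiled in SDS, so they wouldn't explain it alone. The new pool is also a real suspect.

Tomorrow, run both preps at 2 to 5 µg per lane in three ways: boiled with 50 mM DTT, boiled without it, and non-reduced at 70 °C for ten minutes after 15 minutes with 20 mM N-ethylmaleimide. Include any unconcentrated eluate, and blot a duplicate for antithrombin.

1. If the band collapses into monomer with DTT, it is disulfide-linked. Antithrombin's cysteines are normally all paired, so this implies some damaged protein. Remove it by size exclusion on Superdex 200 in 20 mM Tris, 150 mM NaCl, pH 7.4.
2. If it survives DTT and blots as antithrombin, it is probably a protease complex from clotting activation in the pool. Thrombin and factor Xa complexes run around 90 to 105 kDa, easily mistaken for dimer. Repeat the heparin column with a salt gradient, since complexes elute before native protein.
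3. If it doesn't blot, it is a contaminant from the pool. Extend the wash at about 0.4 M NaCl and polish by anion exchange.
4. If it disappears with alkylation and gentler heating, it formed during sample preparation, and you only need to change that step.

If the result is ambiguous, send the band for mass spectrometry. Also compare heparin cofactor activity per milligram with the old prep, because inactive latent antithrombin looks like normal monomer on this gel. Most of the prep is probably recoverable, but if activity remains low after cleanup, start again from another pool.

Next time, desalt the eluate promptly, keep it at 1 to 2 mg/ml and freeze aliquots at −80 °C that day. Mix between short concentrator spins, since protein near the membrane gets far more concentrated than the rest.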